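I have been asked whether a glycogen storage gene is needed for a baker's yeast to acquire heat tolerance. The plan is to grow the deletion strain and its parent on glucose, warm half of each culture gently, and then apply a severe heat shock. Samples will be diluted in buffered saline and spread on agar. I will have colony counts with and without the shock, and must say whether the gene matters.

My counts will reflect two things: surviving the heat and surviving the dilution tubes. I know that Candida albicans tps1Δ cells grown on lactate lose viability in PBS. That is one mutant in another species and medium, so I can't assume my strain behaves the same way. I can't assume it is safe either, and checking is cheap.

My first instinct is that the unshocked control takes care of it. Writing d for the fraction that survives dilution, though, I get:

Measured survival = true survival × d(shocked) / d(unshocked).

The control helps only if the two values match. If gentle warming changes their ratio, I could see acquired tolerance that isn't there, or miss some that is. Replicates would simply repeat the bias.

Here is my order of work.

1. I will prepare four groups for each strain: untreated, warmed only, shocked only, and warmed then shocked.

2. I will put equal samples of each into my saline and into fresh growth medium, hold them for 20 minutes, and plate.

3. I will divide each saline count by its medium count. Some gap could come from division in the medium, so I will set the mutant's ratio beside the parent's for the same group.

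4. If saline counts stay close to medium, and the mutant does no worse than the parent in all four groups, I will keep the saline.

5. If not, I will try 1 M sorbitol first and run the same comparison. It is only a candidate for this yeast. I don't need to know why cells die in a diluent to choose one by recovery.

6. With an accepted diluent, I will compare survival with and without warming, using the same shock within each strain.

I will report the gene as unnecessary only if the mutant still gains tolerance in that final assay.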